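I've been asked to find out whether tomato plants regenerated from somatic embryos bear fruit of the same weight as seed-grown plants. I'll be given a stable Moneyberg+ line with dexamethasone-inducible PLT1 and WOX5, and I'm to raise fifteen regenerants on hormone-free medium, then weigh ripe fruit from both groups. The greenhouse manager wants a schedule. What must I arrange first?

This is a stable tomato line, and my fruit weights depend on its embryos becoming plants. Plates containing 10 µM dexamethasone would leave me with crowds of stalled globular structures and nothing to pot. Local induction gives fewer embryos, but they can keep developing. I'll therefore load alginate beads with 10 µM dexamethasone and rest them on the upper faces of young cotyledons, with no inducer in the plates. Around week four I'll gauge supply from cotyledonary embryos alone. I'll book the greenhouse allowing about eleven weeks to shoots, plus rooting time.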